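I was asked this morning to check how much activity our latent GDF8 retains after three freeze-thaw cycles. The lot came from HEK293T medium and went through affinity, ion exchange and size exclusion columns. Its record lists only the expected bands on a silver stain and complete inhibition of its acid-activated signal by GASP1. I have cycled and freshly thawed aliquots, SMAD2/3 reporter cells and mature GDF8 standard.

What catches my eye is that this highly purified lot is already known to be fully blocked by a selective antagonist. With partly purified medium, acid can reveal unrelated reporter activity, and I would need GASP1 subtraction, an acidified mock and confirmation by protease. Here that background has been excluded, and freezing cannot add host proteins.

I will hold both aliquots at pH 2.5 for an hour, neutralize, and read non-saturating dilutions straight from the GDF8 curve. After correcting for dilution, I will divide cycled by fresh equivalents to get the fraction retained.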